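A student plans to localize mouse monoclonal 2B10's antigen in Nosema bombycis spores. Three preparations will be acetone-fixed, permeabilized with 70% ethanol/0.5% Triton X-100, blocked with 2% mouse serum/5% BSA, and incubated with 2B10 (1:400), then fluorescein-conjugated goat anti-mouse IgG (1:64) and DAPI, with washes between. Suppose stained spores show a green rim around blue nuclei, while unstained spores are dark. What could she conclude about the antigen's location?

The green signal marks wherever the goat antibody ends up, so it helps to trace all the mouse IgG on the slide. Fixation and permeabilization leave a protein and chitin wall that can adsorb antibodies, while possibly extracting some antigen and leaving the interior only partly accessible. The first mouse IgG then arrives in the block. Serum contains roughly 1–10 mg/mL IgG, so 2% mouse serum supplies roughly 20–200 μg/mL, applied precisely so that its proteins occupy sticky sites. By comparison, 2B10 at 1:400 supplies roughly 2.5–25 μg/mL if its stock is 1–10 mg/mL.

Washing removes free IgG, and BSA competes for some sites, but adsorbed IgG can stay behind, as can any serum antibodies that recognise wall components. The anti-mouse secondary cannot distinguish these from 2B10. Retaining only a small fraction of the blocking IgG could be enough to outline the spores, particularly with the secondary at 1:64, and a coated spore looks like a green rim. Direct sticking of the secondary could add to this, although the serum is the larger concern.

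The dark unstained spores exclude only autofluorescence, because they never received the secondary. DAPI locates the nuclei, but this small dye getting inside does not show that IgG could, so a dark interior would not exclude internal antigen either. All three preparations would share these problems.

She therefore could not yet assign the antigen to the spore wall. It may be there, but the same picture could appear without any 2B10 binding. She should repeat the staining with normal goat serum or BSA alone as the block, alongside no-primary and concentration-matched isotype controls imaged at identical settings. A no-primary slide with the original block would show how much the mouse serum contributed. A rim that persists with the new block and appears only with 2B10 would support a wall-associated antigen, with immunogold electron microscopy needed to identify the layer.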